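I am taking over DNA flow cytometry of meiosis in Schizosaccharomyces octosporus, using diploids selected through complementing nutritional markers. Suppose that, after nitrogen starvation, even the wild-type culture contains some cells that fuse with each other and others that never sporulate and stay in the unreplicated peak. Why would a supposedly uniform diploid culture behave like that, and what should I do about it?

I would have a mixture whose histogram confuses fusion with replication, and failure to enter meiosis with arrest. Such mixtures are known in ade6-selected S. pombe diploids. Mating-type instability is the likely cause there, though haploids from premature meiosis could contribute. In my species, both are only guesses.

Nonswitching H1Δ17 parents, with antibiotic selection for both mat1 alleles, make S. pombe more uniform, but I would have to test any equivalent. I will first score fresh, independent isolates by microscopy. If the mixture persists, I will validate reporters for both mating types and compare profiles with and without gating for small, double-positive cells.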